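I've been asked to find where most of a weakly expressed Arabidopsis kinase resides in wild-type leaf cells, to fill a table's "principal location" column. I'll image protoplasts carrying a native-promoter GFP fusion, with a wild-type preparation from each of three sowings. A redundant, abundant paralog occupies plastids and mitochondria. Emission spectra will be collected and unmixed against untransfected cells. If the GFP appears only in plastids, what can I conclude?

Chlorophyll passing for GFP is the obvious worry, but the spectral unmixing deals with that.

What gives me pause is a scarce protein sharing its job with a plentiful one. That combination can, by an unknown route, leave a secondary location undetectable until the plentiful protein is knocked out. My kinase might well have a mitochondrial pool that I won't see.

For that to mislead me, though, I'd have to be claiming a full list. The column asks where most of the protein is in wild type. A pool too faint to see wouldn't displace the clearly visible one, and a mutant's distribution wouldn't answer that question.

I'll go ahead with wild type alone, confirm plastid overlap in single optical sections, and, if the result comes out that way, enter "predominantly plastid".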